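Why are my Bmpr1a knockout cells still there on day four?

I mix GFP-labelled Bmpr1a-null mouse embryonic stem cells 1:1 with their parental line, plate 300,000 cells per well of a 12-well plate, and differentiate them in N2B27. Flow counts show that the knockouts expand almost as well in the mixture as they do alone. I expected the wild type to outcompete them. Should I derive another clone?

Best answer: Keep the clone and plate fewer cells. Try 40,000 of each genotype per well, roughly 20,000 total cells/cm², with 80,000 in each monoculture.

Packing cells together sounds like a way to sharpen competition, but here it tends to protect the losers. They survive through ATF4, a stress-response factor induced by amino acid shortage. Wild-type neighbours appear to raise their L-proline uptake, which represses ATF4 and kills them. Your wells probably run out of proline, switching that process off.

Feed daily with a fixed volume containing about 0.2 mM proline. Avoid excess, since an extra 0.5 mM triggers apoptosis even in wild-type monocultures. Count on days three and four, divide by the number seeded to get each expansion, and calculate:

Elimination = 1 − (knockout expansion in coculture / knockout expansion alone).

Results on density are mixed between labs, so also run half and double the suggested number. Keep whichever gives the most elimination with healthy monocultures. As confirmation, proline-free medium for 48 hours from day one should rescue the knockouts.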